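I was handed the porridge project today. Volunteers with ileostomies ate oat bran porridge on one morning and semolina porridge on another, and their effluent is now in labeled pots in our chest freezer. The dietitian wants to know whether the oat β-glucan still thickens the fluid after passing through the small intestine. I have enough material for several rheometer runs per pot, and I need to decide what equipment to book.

If I just defrost these and find them watery, I will be tempted to say that digestion destroyed the thickening. But the freezer alone could produce that result, probably by clumping the β-glucan so that it fails to redissolve. I need a water bath as well as the rheometer.

I will mix each thawed pot, spin a portion at 12,000 × g for 10 minutes, and take two lots of supernatant. One stays as it is. The other gets 80°C for 10 minutes in a screw-cap tube, followed by mixing and cooling. I will run both at 20°C and 129 s⁻¹ and pass on both numbers.

Could I skip heating the semolina samples? No, because background viscosity can climb too, and I would credit that to oats. For each volunteer, I want heated oat minus heated semolina.

I am borrowing this from limited experience with pig digesta, so I should request a few fresh pots and compare their readings before freezing, after thawing and after heating. Until then, I can only claim that the effluent has a certain capacity to thicken.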